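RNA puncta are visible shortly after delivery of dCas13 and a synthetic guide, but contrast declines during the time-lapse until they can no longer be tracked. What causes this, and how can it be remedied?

The likeliest cause is degradation of the guide, particularly if it is unmodified. A single delivery provides a finite supply, and as active complex is lost, the remaining fluorescent protein contributes only background. Photobleaching is the main alternative.

The quickest way to distinguish them is to image a previously unilluminated field or sibling sample at the final time point. Good puncta there implicate the imaging, whereas equally poor contrast points to the reagents or the biology.

1. Guide degradation typically leaves diffuse fluorescence bright while the puncta fade. Order guides with 2′-O-methyl and phosphorothioate modifications on about three nucleotides at the free spacer end, which is 5′ for PspCas13b and 3′ for RfxCas13d. Leave the direct repeat unmodified, since the protein must recognize it and changes there may affect loading. The benefit may vary with the system, so test them against the plain version. Preassemble with a 1.5 to 2-fold molar excess of guide for about 15 minutes. Recovery after a second delivery of guide alone supports this diagnosis.
2. Photobleaching dims both puncta and background in proportion to exposure. Reduce the laser power, take fewer slices and lengthen the interval, or use a more photostable label. Check for focus drift as well.
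3. The amount of protein may be changing. Delivered protein is degraded or diluted by growth, lowering the total signal, so a higher dose or redelivery may help. Protein expressed from mRNA or plasmid can instead accumulate and swamp the spots, in which case use less or choose a weaker promoter.
4. The target RNA may really be declining or dispersing. Run smFISH at early and late times, including a sample without guide. Persistent FISH foci indicate a labeling failure, while loss in both samples indicates normal biology. Loss only with guide suggests that binding perturbs the transcript, so try another site.

I would start with guides protected at the spacer end and a lower light dose, measuring spot and background intensities separately. If the signal still doesn't last, express the guide continuously from a U6 promoter where the system allows, or use MS2 or PP7 tagging for long recordings.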